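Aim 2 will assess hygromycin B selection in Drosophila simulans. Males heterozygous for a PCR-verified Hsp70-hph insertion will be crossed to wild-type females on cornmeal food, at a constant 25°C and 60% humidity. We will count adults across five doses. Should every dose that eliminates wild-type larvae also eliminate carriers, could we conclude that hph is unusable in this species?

Review: The proposal judges a gene while its inducible promoter is at rest. Resting output may meet one demand and fall short of another, so a sound gene can look useless, probably because too little product is made. Here the larvae would have only what Hsp70 leaks at 25°C, and you could discard a workable marker.

In D. melanogaster, that leak can support G418, puromycin and blasticidin selection at a site where hph requires heat shock. The hph evidence is limited to one cassette and site, so for simulans this is a suspicion. The need also varies with insertion site.

Please run the dose series with and without heat, on both the cross and non-carriers, including vehicle controls. Start from the melanogaster schedule of 30 minutes at 37°C on days 1, 3, 5 and 7 after setup, checking that simulans tolerates it. Divide each drug yield by the vehicle yield under the same heat treatment. If induction is what is missing, some dose should kill all non-carriers while the heated cross gives about 50% survival, all carriers by PCR.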